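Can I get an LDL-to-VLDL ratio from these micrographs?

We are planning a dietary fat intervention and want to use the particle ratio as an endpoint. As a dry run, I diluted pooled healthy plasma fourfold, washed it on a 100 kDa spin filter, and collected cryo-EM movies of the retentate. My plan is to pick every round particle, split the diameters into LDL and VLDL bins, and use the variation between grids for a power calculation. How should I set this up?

Best answer: The detail that matters is that you imaged a 100 kDa retentate. That filter retains immunoglobulins and fibrinogen and removes albumin incompletely, even with washing. The remaining protein obscures LDL while larger VLDL stays discernible, so your ratio would be too low and your power calculation would describe a biased endpoint.

Each image superimposes everything in the ice. The number of molecules overlapping a particle is roughly concentration × particle footprint × ice thickness, or about fourteen albumins per LDL for undiluted plasma in 100 nm ice. Being plentiful does not make LDL visible against that.

I would proceed as follows.

1. Move the ratio endpoint to NMR. If you also need LDL images, pilot a separate isolation such as density ultracentrifugation. Size exclusion on a 35 nm column gives clearer VLDL and vesicles, but depletes LDL and HDL along with the background.

2. Check that your images resolve bilayers. Aligned direct-detector movies at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å² are workable.

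3. Keep grids with thin vitreous ice and discernible VLDL, meaning filled spheres of roughly 30–80 nm without a bilayer. Expect granularity and only occasional vesicles near 50 nm. Label 18–25 nm candidates as putative LDL, and set image numbers from pilot counts.

4. Automate only the classes you can see, and check the picks against manual annotations from each preparation.

5. Test for masking by imaging purified LDL in buffer and the same amount spiked into your retentate, under matching conditions.

Do not try to rescue the ratio with a correction factor. The evidence for masking is qualitative and comes from one imaging setup, so the fraction missed is unknown. Particles can also adhere to carbon, which means that even accurate image counts are not plasma concentrations.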